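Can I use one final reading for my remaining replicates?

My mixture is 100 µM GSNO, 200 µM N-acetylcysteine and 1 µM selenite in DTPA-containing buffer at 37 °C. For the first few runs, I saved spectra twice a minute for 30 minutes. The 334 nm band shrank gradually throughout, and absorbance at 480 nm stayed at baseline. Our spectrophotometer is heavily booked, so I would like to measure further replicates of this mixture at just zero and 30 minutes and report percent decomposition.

Best answer: Go ahead. The danger with a final reading comes from mixtures, typically thiol with at least 10 µM or so of selenite, whose absorbance dips and then recovers as secondary products accumulate. Correcting at 500 nm cannot rescue those, and you must work from the dip and the spectra.

Your continuous decline and flat 480 nm signal show that this is not happening within your window. Use A334 − A500 and report 100 × (1 − final/initial) at 30 minutes. Incomplete decomposition is believable with a thiol as slow as N-acetylcysteine.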